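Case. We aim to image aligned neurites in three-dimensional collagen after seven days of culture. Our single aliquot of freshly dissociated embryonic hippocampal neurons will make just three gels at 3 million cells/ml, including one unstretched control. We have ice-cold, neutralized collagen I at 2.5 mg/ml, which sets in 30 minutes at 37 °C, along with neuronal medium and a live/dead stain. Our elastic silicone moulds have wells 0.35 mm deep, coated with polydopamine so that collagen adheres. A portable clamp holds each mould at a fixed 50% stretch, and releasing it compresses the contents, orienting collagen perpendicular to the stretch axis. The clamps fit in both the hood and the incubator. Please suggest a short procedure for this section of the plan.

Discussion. The obvious procedure is to cast in a stretched mould, let the gel set for 30 minutes and release it, so let's see what the neurons would go through. They start as rounded, freshly injured cells in a liquid. As it warms, fibrils form and lock around them. Release then takes the well from 1.5 times its length back to one, shortening it by a third. In a fully set, adherent gel, that strain passes to the trapped cells, and we risk beautifully aligned collagen full of dying neurons.

Releasing immediately would spare them, but liquid collagen would just flow and retain little orientation. Between those states there should be a window when fibrils exist and can turn, while the network is still loose enough to yield around cells. Later fibril growth should then preserve the direction. I am fairly confident of that logic, although my guess of five to ten minutes needs checking.

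Would anything else defeat us? A depth of 0.35 mm should allow adequate oxygen supply, and polydopamine addresses slippage. Cells could settle onto the floor, but prompt casting and warming limit that. Release timing is what matters, and collagen alone can establish it.

So, before the neurons are dissociated, cast cell-free gels at the same final collagen concentration, warm them in the clamps and release them at about 3, 5, 10 and 15 minutes. Let them finish setting, inspect the fibrils by confocal reflectance or polarized light, and choose the earliest time that gives lasting alignment.

For the real run, clamp two moulds and leave the third unstretched. Gently resuspend the neurons in cold collagen at 3 million cells/ml, fill all three and move them straight to 37 °C. At the chosen time, while the collagen is only partly set, ease both clamps off smoothly. Complete the 30 minutes, add warm medium and culture with your usual feeding. On day seven, apply the live/dead stain and image live neurites, expecting them to run perpendicular to the stretch axis.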